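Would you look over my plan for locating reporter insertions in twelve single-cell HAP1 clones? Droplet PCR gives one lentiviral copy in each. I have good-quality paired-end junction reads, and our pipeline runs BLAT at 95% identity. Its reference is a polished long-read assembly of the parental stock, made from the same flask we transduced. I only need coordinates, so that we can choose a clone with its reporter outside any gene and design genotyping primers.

Your usual pipeline is suitable. A strict identity cutoff becomes risky when a cell line differs locally from its reference, because all reads from an insertion share that flank and can be rejected together. You are aligning to an accurate assembly of the very cells you transduced. Real junction reads should match it apart from occasional sequencing errors, which 95% allows for.

I would proceed as follows.

1. Select pairs carrying the expected vector end. Trim vector, linker and poor-quality bases so that only genomic sequence contributes to identity.
2. Run BLAT against the parental assembly with your existing 95% setting. Require mates to map close together in the proper orientation.
3. Keep reads whose first three genomic bases match exactly and which align over at least 60 bases. This gives you a well-defined junction for primer design.
4. Put reads with several equally good placements in a separate list. Repeats can be ambiguous even in a perfectly matched reference, and those reads shouldn't be used to assign a coordinate.
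5. Merge positions within about seven bases and report the best-supported junction, with its strand.
6. Compare the result with the droplet PCR. Each single-copy clone should have one major site. If one has two, check for a mixed well or sample carryover. If one has none, look at library yield and the ambiguous list.
7. Compare the sites with gene annotations placed on your assembly, and choose an intergenic insertion in unique sequence.
8. Design one primer in the vector and one in the flank, then confirm the product by Sanger sequencing. Include parental DNA as a negative control.

You aren't estimating proportions in a mixture, so the way molecules are counted won't affect your choice, and the existing libraries are sufficient. Record the assembly version with each coordinate, since positions will differ from those in the public human genome.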